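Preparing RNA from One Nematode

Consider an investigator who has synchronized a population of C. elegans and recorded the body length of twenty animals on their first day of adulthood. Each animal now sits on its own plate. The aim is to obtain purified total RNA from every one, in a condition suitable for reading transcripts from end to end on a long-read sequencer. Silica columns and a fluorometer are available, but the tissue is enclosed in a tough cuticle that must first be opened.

Open the cuticle by force. Bead-mill each intact worm immediately in guanidine-based RLT buffer containing 1% beta-mercaptoethanol, then column-purify the cleared lysate. Omit the customary warm detergent and proteinase K incubation entirely. It recovers no more RNA and can roughly halve the integrity score, even when milling follows, probably because nucleases act during slow lysis. A fluorometer cannot reveal this damage.

Support for milling's near-perfect integrity is limited and comes from pooled animals. Establish settings by capillary electrophoresis of RNA from small pools, then examine each individual's cDNA lengths.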